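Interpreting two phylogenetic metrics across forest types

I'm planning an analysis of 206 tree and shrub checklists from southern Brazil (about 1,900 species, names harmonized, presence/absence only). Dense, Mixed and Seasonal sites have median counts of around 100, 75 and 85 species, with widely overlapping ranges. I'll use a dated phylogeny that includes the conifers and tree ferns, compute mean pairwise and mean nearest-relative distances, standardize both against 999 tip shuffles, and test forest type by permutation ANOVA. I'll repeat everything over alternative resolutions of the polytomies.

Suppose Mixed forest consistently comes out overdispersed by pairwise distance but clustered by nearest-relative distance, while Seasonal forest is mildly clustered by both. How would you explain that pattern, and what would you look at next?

The telling detail is that your tree includes conifers and tree ferns. Mixed forest characteristically contains Araucaria, Podocarpus and Dicksonia, whose lineages split from the angiosperms over 300 million years ago. Each such species contributes a very long distance to nearly every pair it enters, so a few can make the whole assemblage overdispersed. Nearest-relative distance mostly reflects the tips, where species-rich groups such as Myrtaceae, Lauraceae and Ilex supply many close relatives. The two results are therefore compatible: Mixed forest combines ancient lineages with tight clusters of cool-tolerant angiosperms.

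Seasonal forest's mild clustering fits a scarcity of those ancient lineages, together with a concentration in groups such as Fabaceae that tolerate seasonal conditions.

Could richness be responsible? Tip shuffling compares each site with random assemblages of the same size. Standardized effects can still grow with richness, but 75 versus 85 species means roughly a 6% difference under square-root scaling, and the ranges overlap widely. That would not produce opposite signs.

Next, I would rerun both metrics on angiosperms alone, pruning the null pool too. If Mixed forest's overdispersion disappears while its tip clustering persists, the deep lineages explain the contrast. Seasonal clustering may also weaken, since the null no longer includes those long branches. Then identify which clades are overrepresented in each forest type, and relate them to elevation, minimum temperature and rainfall seasonality to assess environmental filtering.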